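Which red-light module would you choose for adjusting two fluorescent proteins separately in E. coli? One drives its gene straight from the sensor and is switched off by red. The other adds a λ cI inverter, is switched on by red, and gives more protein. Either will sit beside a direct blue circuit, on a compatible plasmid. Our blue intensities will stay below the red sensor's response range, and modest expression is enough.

Blue light tripping the red sensor is the familiar concern, but your intensity range takes care of it. The more telling difference is that one design contains an intermediate protein whose level swings with the light, and which you won't be measuring. Such a protein shares the cell with everything else, so a diagram with no connecting arrow doesn't guarantee independence.

In the second module that protein is cI, which is plentiful without red light and scarce with it. Provisionally, expect your blue output to sag at low red and climb at high red. You would be moving both proteins when you meant to move one.

Take the first module. A cI inverter can reduce expression from a circuit with no intended cI control, and the reduction comes when the inverter's output is off, just when ribosome competition would predict the most expression. The mechanism is unresolved and the evidence comes from one strain, but an inverter-free red circuit can work independently beside a blue one. You may get about sevenfold less maximal output, which your modest needs should tolerate.

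Confirm the choice by reading both reporters over a grid of the two intensities, including zero and red levels around 1–2 µW/cm². If you later need the stronger module, mark where cI should be high on that grid, and run both versions together. A blue output that dips at those settings only in the inverter strain implicates the inverter.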